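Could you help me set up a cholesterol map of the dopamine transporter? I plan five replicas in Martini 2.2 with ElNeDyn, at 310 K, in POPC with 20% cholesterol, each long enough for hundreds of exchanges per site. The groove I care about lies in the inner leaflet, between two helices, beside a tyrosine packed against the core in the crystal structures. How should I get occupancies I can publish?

Sampling is the usual concern, but hundreds of exchanges should cover it. I'd look at the gap between what your model holds still and what your measurement touches. When only a framework is fixed, the attached parts can settle in the wrong place, and repeats agree because they share the fault.

Your network ties backbone beads, whereas cholesterol meets side chains. That tyrosine can swing into the membrane and considerably change binding with no sign in the backbone RMSD. If it blocks the groove, you would report a real site as weak, although it could also add contacts.

So check the groove's bulky side chains against the atomistic structure before trusting any occupancy. Map the structure to beads, and follow the distance from each residue's outermost bead to a core backbone bead through a pilot of a few microseconds. If one stays out in the lipid while experimental structures and atomistic runs keep it in, restrain that distance at its reference value. Restart from the correct orientation, keep the restraint through equilibration and production, and report occupancy with and without it.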